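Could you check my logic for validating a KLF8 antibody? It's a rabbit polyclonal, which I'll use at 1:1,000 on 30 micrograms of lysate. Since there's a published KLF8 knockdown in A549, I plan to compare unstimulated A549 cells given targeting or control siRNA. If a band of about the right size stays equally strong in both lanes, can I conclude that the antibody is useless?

Your test relies on a positive sample whose only credential is a citation. If such a sample lacks the target, the comparison is between two negatives, and even a sensitive reagent has nothing to show. An unchanged band could well be another protein, but you might discard an antibody that also detects KLF8 perfectly well.

That risk is real, because KLF8 mRNA is nearly absent from resting A549 cells, at under one part per million, whatever the knockdown paper suggests. Pick your positive line from the untreated controls of several unrelated RNA-seq studies, looking for KLF8 consistently well above that level. Confirm it in your stock from raw qPCR Ct values, with the housekeeping gene TBP for comparison. Only then transfect, and look for a band that fades with two independent siRNAs.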